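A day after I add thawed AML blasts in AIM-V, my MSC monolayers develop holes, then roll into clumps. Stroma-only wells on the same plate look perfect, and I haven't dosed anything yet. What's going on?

Primary leukemia cells added in fresh serum-free medium can make healthy MSC detach, and I'd first try suspending them in MSC-conditioned medium. The mechanism is unknown. Elastase and cathepsin G from blasts or dying granulocytes could contribute, as AIM-V lacks serum's protease inhibitors. Once a few attachments fail, the sheet rolls up under its own tension.

Rinse separate dishes of 70% confluent MSC with PBS and give them AIM-V for three days. Seed assay MSC in AIM-V the day before thawing. On the day, spin the conditioned medium and suspend the blasts in the fresh, undiluted supernatant. Add this gently to the existing medium as one third of the final volume.

Two other causes are worth considering:

- Dead cells release DNA that tangles everything together, especially likely if the suspension is stringy or viability is low. Treat with DNase I at 100 µg/mL for 15 minutes at room temperature in magnesium-containing medium without EDTA, then wash and strain. Below about 70% viability, remove dead cells too.
- Too many blasts can exhaust the medium, which usually turns yellow. Count total cells as well as live ones, and try half the input.

If your stroma-only wells didn't get the same AIM-V change and pipetting, match that too, since serum withdrawal alone can lift MSC.

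Conditioning doesn't always work and may depend on your MSC, so use one vial for an overnight test of:

- Blasts prepared as usual
- Blasts in conditioned medium
- Usual blasts plus 2 to 5% FBS
- DNase-treated, dead-cell-depleted blasts
- Half the usual number of blasts
- AIM-V alone

Rescue by serum favors proteases, though serum also helps attachment directly. Follow up by putting cell-free supernatant from affected wells on fresh stroma, with and without alpha-1 antitrypsin. Damage that the inhibitor blocks is good evidence for serine proteases. Rescue by cleanup points to dead cells, while yellow medium that improves with lower input suggests overload.

If conditioning helps, use it routinely, since vials from one patient can differ. I'd also rest thawed blasts for two hours, wash, and add them to 70 to 80% confluent MSC on fibronectin or collagen I. Overconfluent sheets peel much more readily.

If they still lift, keep 2% FBS throughout, including controls, bearing in mind that it can shift drug potency. For a stubborn sample, conditioned medium without stroma is a workable fallback, although you lose contact-mediated protection.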